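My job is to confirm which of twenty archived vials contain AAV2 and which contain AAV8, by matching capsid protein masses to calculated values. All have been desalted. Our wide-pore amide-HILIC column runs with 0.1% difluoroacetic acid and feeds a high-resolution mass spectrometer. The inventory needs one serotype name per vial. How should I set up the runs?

Salt suppressing ionisation is the obvious worry, but desalting has dealt with that.

Related proteins will elute close together, and things that travel alike get confused when position alone identifies them. A single folded DNA strand can run among multistranded forms on a native gel and be mistaken for one. Similarly, a hot HILIC column lets AAV2's VP1 fluorescence be counted as VP2, which is why stoichiometry calls for about 25 °C.

My assignments, though, rest on mass. VP1 and VP2 keep their very different masses even when they emerge together, and I need no peak-area ratio. I will run at the customary 60 °C, take the shorter runs, and name each serotype from its deconvoluted masses.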